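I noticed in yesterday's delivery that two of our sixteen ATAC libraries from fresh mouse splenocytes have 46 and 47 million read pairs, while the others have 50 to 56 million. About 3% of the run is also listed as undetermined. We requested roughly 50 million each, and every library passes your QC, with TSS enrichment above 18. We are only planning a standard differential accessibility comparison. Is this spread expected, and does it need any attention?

Yes, that spread is expected, and it needs no attention. Libraries never pool perfectly evenly, because small quantification and pipetting differences carry through to read counts. A range of 46 to 56 million is a well balanced pool, and your two lowest are only 6 to 8% under target, which will make no practical difference to your power.

Around 3% undetermined is also normal. These are reads whose indexes couldn't be assigned, typically because of index read errors or PhiX spike-in. TSS enrichment above 18 indicates very good signal, so there is no reason to top up or remake anything.

You can go ahead with all sixteen libraries:

- Remove duplicates, mitochondrial reads, poorly mapped reads and blacklisted regions.
- Build one consensus peak set and count fragments per peak in each sample.
- Give the raw counts to DESeq2 or edgeR. Both account for depth, so downsampling would only discard data.
- Look at a PCA plot as usual, and include preparation day or sex in the design if they vary.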